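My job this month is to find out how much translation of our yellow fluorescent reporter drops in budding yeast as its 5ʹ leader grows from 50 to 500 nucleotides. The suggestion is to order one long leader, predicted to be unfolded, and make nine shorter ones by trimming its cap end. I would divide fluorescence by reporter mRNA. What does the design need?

Each point would come from a leader with a new length, new motif content and a new sequence beside the cap. Design matters: unfolded leaders in budding yeast reporters lose either about eightfold or about twofold over this span. Removing known repressive cytosine-rich motifs while fixing the cap end gives the gentler drop, though I can't say how the credit divides. So I'll do both, growing every leader from the same first 50 nucleotides. I'll also order an independent motif-free 500-nucleotide leader, sharing just that opening and the start codon context, and consider blaming length only if the two long ones agree.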